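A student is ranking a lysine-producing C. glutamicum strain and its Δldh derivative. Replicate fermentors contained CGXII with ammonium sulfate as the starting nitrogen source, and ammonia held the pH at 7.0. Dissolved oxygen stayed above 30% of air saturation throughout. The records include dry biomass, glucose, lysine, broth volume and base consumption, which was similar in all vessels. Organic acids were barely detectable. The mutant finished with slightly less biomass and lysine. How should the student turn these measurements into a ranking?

A pH controller delivers ammonia in response to acidification, so strains that excrete different amounts of acid receive different amounts of nitrogen. Whether this affects a ranking follows from the balance.

1. Near pH 7, neutralising a mole of lactic or acetic acid takes about one mole of ammonia, and succinic acid takes about two. Each mole of ammonia carries 14 g of nitrogen. The nitrogen dosed against these acids, in g/L, is therefore about 14 × (lactate + acetate + 2 × succinate), with acids in mol/L.

2. Under oxygen limitation, the parent makes abundant lactate, and this quantity can be several times smaller for Δldh. In that setting, poor mutant growth in urea-free medium calls for a test with 5 g/L urea before redox balance is blamed. Urea can restore growth, though the evidence is limited and the mechanism unproven.

3. Here, oxygen stayed above 30%. Respiration could regenerate NAD+ in both strains, and the acid term is nearly zero for each. Their similar base consumption agrees with this. The conditions for that problem are absent, so the student can compare the existing runs directly.

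4. Product formed equals final titre times final volume, minus any product present initially. Glucose consumed equals glucose supplied minus glucose remaining. Dividing the first by the second gives yield.

5. Dividing product formed by broth volume and elapsed time gives volumetric productivity. Dividing titre by dry biomass shows whether the lower titre merely tracks the smaller amount of cells.

6. Each quantity should be calculated per vessel at a common time, and the strain means compared against the variation between replicates.

The student should rank on titre, yield and volumetric productivity as usual. If the parent's lead is clear of the scatter, it is the better strain for this aerobic process. Otherwise, these runs do not separate them.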